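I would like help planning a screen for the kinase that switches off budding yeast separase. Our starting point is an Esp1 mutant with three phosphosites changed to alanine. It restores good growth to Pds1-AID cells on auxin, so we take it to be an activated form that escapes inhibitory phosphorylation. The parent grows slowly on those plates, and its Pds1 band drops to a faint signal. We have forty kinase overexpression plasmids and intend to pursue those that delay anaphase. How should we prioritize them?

That faint Pds1 band matters, because cells with leftover securin can be sick from overactive separase. Your alanine mutant may rescue by being weaker, which would point your screen in the wrong direction.

Before choosing kinases, plate the parent on auxin with a centromeric wild-type ESP1 plasmid or empty vector. If extra separase is harmful, treat the phosphorylation as probably activating. Then prioritize kinases that worsen growth and advance anaphase in depleted cells with normal Esp1, but spare the alanine mutant. If extra separase rescues, this reversal does not apply. If it changes nothing, your plates support neither screen yet.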